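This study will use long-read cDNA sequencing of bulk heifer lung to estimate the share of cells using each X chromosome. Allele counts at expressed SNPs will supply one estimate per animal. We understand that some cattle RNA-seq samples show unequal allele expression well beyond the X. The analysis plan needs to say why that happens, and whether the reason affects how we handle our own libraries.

X-inactivation spares the autosomes, so it cannot account for imbalance that they share with the X. What does account for it is unknown. Material from more than one animal, errors in libraries or genotypes, and regulatory differences between the parental genomes are all candidates. The pattern is known from a small fraction of public bulk samples, including cattle, which is reason to check our long reads. The check is useful under any of these explanations.

For each heifer, we will process the X and the two autosomes most similar to it in size with identical calling, mapping-bias correction and SNP filters. Reference fractions r will be folded to x = max(r, 1 − r). Using at least ten SNPs per chromosome, we will estimate μ, between 0.5 and 1, by maximum likelihood under Normal(x; μ, σ) + Normal(x; 1 − μ, σ).

Our working cutoff will be 0.60, to be reviewed along with depth and calling if most libraries fail. Any library reaching it on either autosome will be withheld from the skew analysis and reported as imbalanced, with no cause assigned.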